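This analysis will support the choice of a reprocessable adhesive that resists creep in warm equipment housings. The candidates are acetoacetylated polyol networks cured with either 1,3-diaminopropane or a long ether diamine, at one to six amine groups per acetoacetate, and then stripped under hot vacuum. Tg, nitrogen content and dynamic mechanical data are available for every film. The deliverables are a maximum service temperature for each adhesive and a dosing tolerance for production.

We will plot Tg against feed separately for each diamine before assigning ratings. The long diamine should plateau. Assuming the same for diaminopropane would overrate overdosed batches, because singly attached molecules apparently cyclize onto their own enamines, forming six-membered aminals that outlast stripping and bridge nothing.

For diaminopropane, we will therefore locate the peak and set both lower and upper dosing limits, provisionally 1.0–1.2. Service temperature will be based on the lowest Tg within those limits. Rubbery modulus will test the suspected loss of crosslinks, which stoichiometric nitrogen content cannot exclude.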